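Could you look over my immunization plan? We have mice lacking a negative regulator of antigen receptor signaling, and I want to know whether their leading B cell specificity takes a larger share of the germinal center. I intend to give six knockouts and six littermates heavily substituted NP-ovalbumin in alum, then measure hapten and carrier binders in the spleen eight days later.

Hapten density sets which specificity leads an early germinal center. At around 19 NP per ovalbumin, carrier binders are almost shut out, most likely because hapten binders gain avidity. Your knockout would have little room to widen that lead and could appear normal.

Use about NP9, where hapten binders lead a sizeable carrier-binding minority, and about NP3, where carrier binders lead. Stain for both and compare their ratio between genotypes. A wider lead for each arm's winner would support your idea. Order both lighter conjugates before injecting anything.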